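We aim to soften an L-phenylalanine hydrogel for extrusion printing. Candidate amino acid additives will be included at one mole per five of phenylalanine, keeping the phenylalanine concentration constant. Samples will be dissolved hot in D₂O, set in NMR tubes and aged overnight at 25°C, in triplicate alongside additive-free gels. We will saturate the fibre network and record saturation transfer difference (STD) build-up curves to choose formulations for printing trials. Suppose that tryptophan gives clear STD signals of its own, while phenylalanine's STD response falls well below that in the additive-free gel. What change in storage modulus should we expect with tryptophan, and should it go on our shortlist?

It's tempting to read this as tryptophan displacing phenylalanine and weakening the fibres, but I need to work out what produces the signal. Saturation starts in the NMR-invisible network, spreads to molecules bound to it, and is detected only when they return to solution before relaxing. STD therefore depends on accessible surface, exchange rate, relaxation and the size of the free pool.

Tryptophan's signals suggest that it exchanges with the network, assuming the irradiation misses its own resonances. They don't tell me whether it caps fibres, coats them or helps join them. Constant phenylalanine loading excludes simple dilution, while matched solvent, ageing and triplicates make a preparation accident unlikely. The initial build-up slopes also largely deal with relaxation differences. So I'll take the fall in phenylalanine STD as real.

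Where has that phenylalanine gone? More may have stayed dissolved on cooling, leaving fewer fibres and probably a softer gel. Alternatively, it may be held in thicker bundles or exchange more slowly with better-packed fibres, delivering less saturation to solution from a gel that could be stiffer. Or tryptophan may merely occupy surface sites, leaving the load-bearing structure unchanged. All three give the stated result. Integrating the dissolved phenylalanine signal would help distinguish them, but even knowing the solid fraction would leave out the fibre stiffness and junctions that govern storage modulus.

I can't predict even the direction of the modulus change from these data, and shortlisting on STD risks advancing a stiffener while discarding useful softeners. I'd choose the shortlist by oscillatory rheology, comparing tryptophan and the other candidates with additive-free gels at the same thermal history and in the actual printing solvent, since D₂O can shift gelation. Tryptophan goes on it only if it measurably lowers the storage modulus while still forming a gel.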